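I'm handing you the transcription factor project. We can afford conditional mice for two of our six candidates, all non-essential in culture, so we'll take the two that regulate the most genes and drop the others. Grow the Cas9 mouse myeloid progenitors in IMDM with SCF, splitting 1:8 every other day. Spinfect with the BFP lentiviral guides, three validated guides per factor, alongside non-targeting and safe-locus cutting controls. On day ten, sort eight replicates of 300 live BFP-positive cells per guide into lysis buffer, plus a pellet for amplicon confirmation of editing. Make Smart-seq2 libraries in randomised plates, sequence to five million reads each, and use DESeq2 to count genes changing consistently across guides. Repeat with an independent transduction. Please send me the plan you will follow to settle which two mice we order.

A progenitor receiving a guide will probably be edited within roughly two or three days, after which the existing factor decays or is diluted. Its direct targets then respond within hours. Splitting 1:8 every other day implies about three divisions per passage, so by day ten the culture has undergone roughly fifteen doublings, and most edited cells have spent about a week without the factor.

Loss of those cells is one concern, but the factors are non-essential in culture, and the amplicon pellet would reveal enrichment of unedited or in-frame alleles. The controls share the stresses of infection and cutting. Sorting directly into lysis buffer limits handling responses, and pools of 300 cells should give adequate libraries at this depth. None of these warrants a change.

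The week without the factor matters more. Myeloid progenitors are poised to differentiate, and a cell can keep dividing while drifting towards a granulocytic or monocytic state. A factor with a handful of targets could trigger that drift and produce thousands of secondary differences. Conversely, cells losing a broad regulator may compensate through related factors and look nearly normal. A live, BFP-positive gate cannot tell whether a cell is still the original kind of progenitor. All three guides and the second transduction would reproduce these effects, so agreement would offer no protection. The day-ten count therefore risks ranking how far the cultures have shifted, and four candidates would be dropped on that basis.

This risk is substantial, although whether it would alter the top two is uncertain. The plan will retain the guides, controls, sequencing and repeat, with two changes. First, the deciding harvest will move to the earliest point at which protein loss is confirmed, roughly days three to five, with matched controls. Second, sorting will include a common progenitor gate, such as Kit-high and CD11b-low. Mice will be ordered for the two factors with the most consistently changed genes in those early, comparable cells.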